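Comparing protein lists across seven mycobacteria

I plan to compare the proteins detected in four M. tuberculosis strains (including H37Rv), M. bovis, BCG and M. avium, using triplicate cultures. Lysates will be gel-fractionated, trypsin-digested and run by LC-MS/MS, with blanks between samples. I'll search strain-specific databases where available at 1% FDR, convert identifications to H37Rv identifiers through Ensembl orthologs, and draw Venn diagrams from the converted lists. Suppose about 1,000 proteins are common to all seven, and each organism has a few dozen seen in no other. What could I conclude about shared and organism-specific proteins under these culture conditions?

The step I would look at hardest is the conversion, because it treats your organisms unequally. Every H37Rv protein can keep an identifier, whereas a protein from another organism survives only if it has a mapped ortholog. That loses relatively little from the other M. tuberculosis strains, M. bovis and BCG, although it does remove genes in regions H37Rv lacks. M. avium has a larger, much more divergent genome, with roughly a third or more of its genes lacking a counterpart. You could discard hundreds of confidently detected proteins, far exceeding your few dozen, and these are the best candidates for being organism-specific.

Failure to detect a protein is also weak evidence of absence. Low-abundance proteins drift in and out of LC-MS/MS lists, and a 1% protein FDR on a few thousand identifications allows a few dozen false ones, which tend to land in the unique sectors. Blanks address neither problem.

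You could conclude that about 1,000 conserved proteins are detectably expressed in all seven under these conditions, as a lower bound on the shared set. The few dozen are only proteins with H37Rv counterparts that were detected in one organism. They do not measure organism-specific content, and similar counts across organisms would conceal a probably much larger M. avium set. Keep the native identifiers, build orthogroups across all seven genomes including singletons, and report how many identifications failed to map. Then separate genes absent from other genomes from genes present but undetected, and check the latter by targeted MS.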